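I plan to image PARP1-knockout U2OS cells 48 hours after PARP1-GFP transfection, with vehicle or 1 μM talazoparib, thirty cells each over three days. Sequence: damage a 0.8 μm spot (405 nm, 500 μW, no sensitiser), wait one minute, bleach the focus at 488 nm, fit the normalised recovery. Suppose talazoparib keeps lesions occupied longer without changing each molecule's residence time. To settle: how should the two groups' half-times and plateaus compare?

I start with what recovery measures: bleached molecules leaving the focus and fluorescent ones replacing them. A lesion can stay occupied for a long time by a succession of briefly bound molecules, so longer occupancy needn't slow recovery.

Could the 488 nm bleach create new lesions and mimic exchange? It would have to recruit a sizeable fraction of what the 405 nm pulse did. DNA barely absorbs at 488 nm, there is no sensitiser, and bleaching GFP yields little reactive oxygen, so I expect a negligible contribution at ordinary bleach settings.

I also wonder whether the focus changes during recovery. Exchange should take seconds, whereas the vehicle focus fades over minutes. As a rough estimate, it might lose a tenth of its signal in 30 seconds, slightly lowering its apparent plateau and half-time. That is a modest drift, which I could correct using unbleached foci at matched times.

I therefore expect essentially the same half-times, probably several seconds, and similarly high plateaus in both groups, with no added immobile fraction under talazoparib. I would fit roughly the first 30 to 40 seconds. The drug's effect will show as longer persistence of the focus over the following minutes.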